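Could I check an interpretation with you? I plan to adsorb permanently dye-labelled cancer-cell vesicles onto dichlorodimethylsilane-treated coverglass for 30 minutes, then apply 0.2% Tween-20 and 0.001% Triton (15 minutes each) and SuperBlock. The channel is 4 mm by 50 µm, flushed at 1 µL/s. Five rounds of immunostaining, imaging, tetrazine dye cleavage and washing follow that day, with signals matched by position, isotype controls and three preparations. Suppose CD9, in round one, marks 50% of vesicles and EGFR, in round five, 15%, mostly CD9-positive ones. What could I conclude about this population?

I first wonder whether vesicles wash away before round five and get scored as EGFR-negative. This channel and flow give a wall shear rate of about 600 per second, or 0.6 Pa. On a 100 nm vesicle, that is roughly 0.05 pN of drag, well below the piconewtons that multiple hydrophobic contacts should withstand. Turning a true 50% into 15% would require 70% loss, which the permanent label would make obvious. I would simply score positions where that label persists.

Could the detergents dissolve the vesicles instead? Triton at 0.001% is over tenfold below its critical micelle concentration. Tween at 0.2% is above its own, but it solubilises vesicle membranes poorly, and this brief exposure precedes both stains, so it is unlikely to explain their difference.

I would conclude that the retained vesicles are heterogeneous, with about half detectably CD9-positive and a smaller, 15% EGFR-positive subset lying mostly within that half. At least 70% of CD9 vesicles therefore lack detectable EGFR. Chance alone would put CD9 on half the EGFR vesicles, so I would claim enrichment only to the extent that the overlap exceeds that.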